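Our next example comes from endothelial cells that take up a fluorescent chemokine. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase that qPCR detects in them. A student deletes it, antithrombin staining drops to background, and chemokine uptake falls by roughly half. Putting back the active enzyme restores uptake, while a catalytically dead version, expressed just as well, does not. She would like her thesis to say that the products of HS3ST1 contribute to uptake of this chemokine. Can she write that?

Yes, she can. With a knockout like this, ask whether the conclusion needs the cells to be free of 3-O-sulfate. It would if uptake had stayed the same and she wanted to call the modification unnecessary. Antithrombin sees only certain motifs, and others can persist even when qPCR finds no remaining isoform. In that case she would have to measure what was left by mass spectrometry, or narrow her claim.

But look at her result. Uptake went down, and it came back only with an enzyme that can transfer sulfate. The rescue argues against an off-target edit or a peculiar clone, and the dead mutant shows that catalysis is what counts. No amount of leftover 3-O-sulfate would change either inference.

So she analyzes the experiment in the ordinary way. She subtracts background fluorescence, normalizes to the parental cells, and compares the knockout with both rescue lines across independent experiments. Then she reports the effect with its confidence interval and writes her sentence as planned. It needs no further structural measurement.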